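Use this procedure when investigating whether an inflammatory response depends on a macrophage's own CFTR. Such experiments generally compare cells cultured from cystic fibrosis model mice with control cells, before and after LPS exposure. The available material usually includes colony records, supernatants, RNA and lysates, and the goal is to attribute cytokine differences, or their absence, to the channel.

1. Select donors that carry no CFTR rescue transgene. In Cftr(tm1Unc) Tg(FABP-hCFTR) mice, human CFTR is expressed in macrophages despite its intestinal promoter and could conceal a phenotype. Bigger cohorts and transgene-matched controls cannot remove it, and replacement stock is unlikely to differ. Use null, F508del or G551D lines without gut correction, paired with wild-type littermates.

2. If bowel obstruction rules these out, delete Cftr with LysM-Cre. Use Cre-matched controls to account for Cre effects, and quantify deletion because some cells may escape it.

3. Test RNA from the differentiated macrophages, since genotyping says nothing about expression. After DNase treatment, run a mouse-specific assay targeting the disrupted region and an assay detecting human CFTR. Include wild-type macrophages and CFTR-expressing human epithelial cells as positives, and omit reverse transcriptase from parallel reactions to detect contaminating DNA.

4. Interpret both assays jointly. With cross-species primers, amplification in a sample negative by the mouse assay suggests the transgene. Sequence the product, because residual mouse transcript could also amplify.

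5. Estimate relative abundance as 2^(−ΔΔCt). Subtract the reference gene Ct from the CFTR Ct to obtain ΔCt, then subtract wild-type ΔCt from mutant ΔCt to obtain ΔΔCt. Both species must amplify with similar efficiency, or the ratio will mislead.

6. Examine protein using an antibody that detects mouse and human CFTR, preferably with transgene-free null cells to reveal nonspecific binding. Point mutants need a functional assay instead, as they may keep both RNA and protein.

7. Report older gut-corrected results as coming from cells without mouse Cftr that probably express human CFTR. Repeat them in a verified deficient model before judging whether CFTR matters. Evidence for functional rescue is thin, and the cause of the stray expression is unknown. The strain can still serve other projects if the relevant cells are shown to lack CFTR.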